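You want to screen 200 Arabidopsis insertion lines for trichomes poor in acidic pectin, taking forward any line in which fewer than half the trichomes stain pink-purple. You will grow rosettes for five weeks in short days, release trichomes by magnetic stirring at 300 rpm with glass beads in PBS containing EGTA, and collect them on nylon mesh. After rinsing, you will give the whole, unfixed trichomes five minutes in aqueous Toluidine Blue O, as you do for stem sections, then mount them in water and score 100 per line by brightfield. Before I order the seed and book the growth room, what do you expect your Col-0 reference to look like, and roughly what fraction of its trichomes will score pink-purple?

Toluidine Blue turns pink-purple when dye molecules stack on closely spaced negative charges, such as those of de-esterified pectin. Col-0 trichome walls should contain plenty of that, so the chemistry is reasonable. But in a stem section the knife has exposed the walls, whereas here the dye meets the outside of a whole cell.

That surface is covered by cuticle, which is a good barrier to a charged, water-soluble dye. An intact leaf largely sheds aqueous Toluidine Blue over a few minutes, and I see no reason for mature trichomes to behave very differently. Nothing in this preparation extracts wax or cutin, since there is no solvent, detergent or fixation step.

Could the isolation open them sufficiently? EGTA loosens calcium-linked pectin at the attachment, but it does not dissolve cuticle. The beads will scratch some trichomes and snap some branches, though stirring gentle enough to release recognisable cells should leave most of their surface covered. Dye can enter at the torn base, but I expect binding to nearby wall to limit its progress in five minutes.

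I am less worried that EGTA will strip all the pectin from these thick walls, or that rinsed-off PBS will spoil the colour. Short days should mainly affect yield, and scoring 100 trichomes is adequate when the reference lies well away from the cutoff. Poor access is the larger problem, because normal lines would qualify as hits, while lines with leaky cuticles would look pectin-rich.

My forecast is that Col-0 will look mostly colourless and glassy, with purple at the detached bases and at occasional breaks. I expect roughly 5 to 10 percent to score as convincingly pink-purple, provided a coloured base alone does not count. I am fairly confident the reference will fail your halfway threshold, though much less sure of the exact fraction. Before ordering, I would stain one batch of Col-0, with deliberately cut trichomes alongside to test the access explanation.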